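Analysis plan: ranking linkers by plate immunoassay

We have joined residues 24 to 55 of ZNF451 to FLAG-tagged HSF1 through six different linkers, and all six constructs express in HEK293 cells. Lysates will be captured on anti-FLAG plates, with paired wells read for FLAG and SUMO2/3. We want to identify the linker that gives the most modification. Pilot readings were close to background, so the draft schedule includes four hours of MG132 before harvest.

We will remove MG132 from the schedule. Although intended to preserve conjugates, it can reduce modification driven by this module, probably because SUMO2/3 becomes trapped on other proteins and the free pool shrinks. That loss precedes lysis, so it affects a plate reader just as it would a blot.

Cells will express each construct for 36 hours and be lysed cold with 20 mM N-ethylmaleimide. After subtracting blanks, we will rank linkers by R, the SUMO2/3 reading divided by the FLAG reading. Dividing by the R of a noncleavable HSF1-SUMO2 standard will approximate the modified fraction, although chains inflate it.

The inactive reference will have both SUMO-interacting motifs mutated, since a single mutant can still work in cells. Genuine conjugate signal should disappear after four hours with 5 µM ML792, a SUMO E1 inhibitor.

Evidence on MG132 is thin and differs between laboratories, so we will test one construct with and without it. The drug will return to the schedule only if it reproducibly raises the signal.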